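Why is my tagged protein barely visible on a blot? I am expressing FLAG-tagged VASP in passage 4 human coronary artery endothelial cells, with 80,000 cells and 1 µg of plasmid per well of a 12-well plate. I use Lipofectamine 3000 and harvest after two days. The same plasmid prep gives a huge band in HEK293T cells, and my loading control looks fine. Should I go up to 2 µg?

**Best answer:** The telling detail is that you are putting plasmid DNA into primary endothelial cells. Unlike HEK293T, they readily sense cytosolic DNA through cGAS–STING and TBK1/IKKε, and the resulting interferon response probably suppresses your transgene. Extra DNA helps unreliably, so block those kinases temporarily with MRT67307.

1. Cut DNA to 2.5 µg per million cells, or 200 ng for your wells. Mix it with 0.4 µL P3000 in 100 µL Opti-MEM, combine with 1.5 µL Lipofectamine 3000 in another 100 µL, and wait 10 minutes.
2. With cells in complete medium, add MRT67307 to 5 µM final, then immediately add the complexes.
3. Rinse after 4 hours, because overnight complexes can kill these cells. **Put 5 µM inhibitor in the fresh medium too**, since the first 4 hours alone are ineffective.
4. Wash it out at 24 hours and harvest at 48.

Aortic endothelial cells give roughly four to five times more protein this way. The evidence is limited, so blot your coronary cells at 0–5 µM with 200 and 400 ng DNA, and keep the lowest doses that work.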